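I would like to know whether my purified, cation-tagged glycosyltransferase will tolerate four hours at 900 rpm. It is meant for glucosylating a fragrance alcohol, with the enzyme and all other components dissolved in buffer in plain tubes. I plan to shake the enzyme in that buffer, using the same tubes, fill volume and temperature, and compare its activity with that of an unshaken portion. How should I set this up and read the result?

Most people would simply compare a shaken tube with a still one, and that is the right test here.

Such a comparison falls short when it is used to vouch for an immobilization. When enzymes like yours are shaken fast with carboxylated cellulose scaffolds at high loading, the protein remaining in solution has lower specific activity. Missing activity then suggests about twice the binding that a protein balance shows, and a tube without scaffold cannot expose the difference. Your process contains no solid carrier, so a loss that depends on one cannot arise, whatever its cause.

Divide one enzyme solution, at your working concentration, among replicate tubes. Assay the starting activity, then shake half the tubes and keep the rest still at the same temperature. After your four hours, assay equal volumes under identical conditions, and divide each activity by the starting value. The still tubes show the loss from time and temperature, and any further loss is attributable to shaking.

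If the two sets agree within assay scatter, go ahead at 900 rpm.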